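A microbiologist might reasonably expect one growth medium to give a fair ranking of bacteria that secrete iron scavengers. However, the best carbon source varies by strain, and a standard succinate recipe can make an excellent producer look inactive.

Artificial membranes set a similar trap. Pure lipid seals across a hole pretreated with a silicone oil mixture, whereas a lipid-polymer blend can leak, possibly because leftover oil disrupts its packing. In each case, a mismatch with the test conditions looks like an inherent defect.

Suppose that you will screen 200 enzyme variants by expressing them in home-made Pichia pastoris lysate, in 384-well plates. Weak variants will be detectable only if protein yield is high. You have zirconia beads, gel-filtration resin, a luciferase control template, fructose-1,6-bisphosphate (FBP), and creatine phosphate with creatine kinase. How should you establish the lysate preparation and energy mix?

Fixing the preparation first would impose one environment on rivals with different requirements, and could decide the contest. The mechanisms differ, but the roles match:

- **Shared condition:** Succinate and silicone oil correspond to gel filtration.
- **Favoured candidate:** Succinate-loving strains and pure lipid correspond to creatine phosphate, which is supplied with its enzyme.
- **Underrated candidate:** The overlooked strain and the blend correspond to FBP, whose breakdown probably requires small molecules lost during filtration.

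Dismissing FBP could therefore cost you the weak variants. In unfiltered Pichia lysate it can overtake creatine phosphate by about twofold, though the evidence is narrow. Replacing NAD and phosphate after filtration is apparently no substitute.

Keep some lysate unfiltered, and compare both sources in both preparations with luciferase, beginning at 20 mM and 35% lysate. Optimise each before committing the library, and omit NAD unless it demonstrably helps, since it can reduce crude-lysate yield.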